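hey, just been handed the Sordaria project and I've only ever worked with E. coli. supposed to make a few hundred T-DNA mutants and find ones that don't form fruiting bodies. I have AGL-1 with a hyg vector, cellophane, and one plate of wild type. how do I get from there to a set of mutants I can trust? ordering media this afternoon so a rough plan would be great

Plan on two to three months to transform, purify, screen and cross. Assuming it's S. macrospora, it is self-fertile and makes no conidia, so you'll work with mycelium. First subculture and stock that wild type, check it fruits on cornmeal agar (about a week at 25 °C in light), and find the hygromycin dose that stops it, trying 25 to 150 µg/mL.

Order cornmeal agar, malt extract, LB, hygromycin, cefotaxime, acetosyringone, your vector's bacterial antibiotic, and Agrobacterium induction medium ingredients (minimal salts, MES, glucose, glycerol). Request a spore colour strain such as fus for crosses.

Induce AGL-1 for about six hours with 200 µM acetosyringone at pH 5.3, spread it over young mycelium on cellophane on induction agar, and leave two to three days at 22 °C. Move the cellophane onto hygromycin plus 200 to 300 µg/mL cefotaxime, both added after autoclaving. Start small, with a no-bacteria control. Protoplast transformation is the fallback if yields are poor.

Pick early, since colonies merge fast. Transfer hyphal tips twice on selection, check by PCR, stock, and score fruiting without drug beside wild type for two weeks.

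Unlike E. coli colonies, transformants can contain mixed nuclei that hide defects, so also score resistant single-ascospore progeny from fertile ones. Trust a mutant once sterility follows resistance through a cross, then map the insertion and complement it.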